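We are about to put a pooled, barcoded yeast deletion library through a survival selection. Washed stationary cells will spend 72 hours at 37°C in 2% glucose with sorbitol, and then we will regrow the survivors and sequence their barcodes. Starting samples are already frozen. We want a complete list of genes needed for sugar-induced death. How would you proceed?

Add a selection at the lowest glucose dose that gives maximal killing. Find it by plating wild type exposed to 0–110 mM under your pool's conditions, keeping counts above the detection limit. Expect roughly 10 mM, although that figure comes from one background. Your 2% (110 mM) may kill no more cells yet conceal about a thousandfold protection, which deeper sequencing cannot recover. Run both doses, calculate each mutant's log10 final-to-initial barcode ratio relative to neutral controls, and compare doses with confidence intervals. Report mutants enriched only in low glucose as dose-dependent hits.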